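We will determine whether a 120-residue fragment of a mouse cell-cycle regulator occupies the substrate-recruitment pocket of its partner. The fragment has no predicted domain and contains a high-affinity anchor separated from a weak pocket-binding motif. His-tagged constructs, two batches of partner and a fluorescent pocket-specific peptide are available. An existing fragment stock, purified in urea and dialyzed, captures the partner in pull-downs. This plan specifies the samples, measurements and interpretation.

The primary outcome will be pocket competition by natively purified fragment. Local structure may position the motifs for simultaneous binding and remain lost after urea is removed. Because the anchor would still bind, the pull-downs cannot validate the existing stock.

1. We will lyse cells cold with lysozyme and exclude urea, guanidine and heat through storage. Nickel buffers will contain 50 mM phosphate at pH 8 and 300 mM NaCl, with 10, 20 and 250 mM imidazole for lysis, washing and elution, respectively.

2. A weak-motif deletion and an inactivated-anchor mutant will be prepared identically.

3. Overall dissociation constants will come from solution titrations, since washing exaggerates differences in dissociation rate.

4. The probe's dissociation constant, Kd, will be measured by polarization for each partner batch. If it is near 10 µM, competition assays will use 1 µM probe and 4 µM partner.

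5. We will titrate each fragment and derive bound probe, B, from the free and saturated probe signals. Given total partner P, probe L and fragment C, free partner is R = Kd × B/(L − B) and bound fragment is X = P − B − R. The competition constant, Kc = R × (C − X)/X, will be fitted across the titration.

6. Cooperation will be supported if Kc approaches the overall dissociation constant and deleting the weak motif weakens binding. A much higher Kc with little deletion effect will indicate mainly anchor binding. Similar weakening of every measurement will instead suggest a general loss of active protein.

7. The urea stock will be used only if it matches native material in competition. We will confirm intact masses, because losing a terminal motif could mimic conformational damage.

These precautions rest on one protein pair in which the structure was inferred, so we assume no particular effect size and will rely on step 7 to establish this fragment's sensitivity.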